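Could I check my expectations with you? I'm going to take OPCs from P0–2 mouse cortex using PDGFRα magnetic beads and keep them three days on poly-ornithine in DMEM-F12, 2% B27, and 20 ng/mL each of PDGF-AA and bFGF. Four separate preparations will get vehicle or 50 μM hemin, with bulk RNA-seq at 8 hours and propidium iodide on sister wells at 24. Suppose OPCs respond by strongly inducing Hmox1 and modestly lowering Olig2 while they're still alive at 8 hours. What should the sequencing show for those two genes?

If this experiment misled you despite clean vehicle wells and four concordant preparations, the likeliest blind spot would be cell identity. Some microglia, astrocytes or PDGFRα-positive meningeal fibroblasts can pass through the sort, and neither bulk RNA nor propidium iodide tells you which cells responded.

Those cells could contribute to the Hmox1 signal, but PDGFRα selection followed by three serum-free days in PDGF-AA and bFGF should leave a strongly OPC-dominated culture. To hide the induction you propose, contaminants would have to supply much of the RNA, and they would probably induce Hmox1 too. Olig2 is essentially confined to the oligodendrocyte lineage here, so a steady minority of other cells barely affects its fold change. Checking Aif1, Aqp4 and Col1a1 reads, alongside Olig2 staining of a sister well, would expose an unusually impure preparation.

The other possibility is that selective OPC loss lowers Olig2 by changing the mixture. With, say, 90% OPCs, even losing half would reduce their share only to about 82%. You are also supposing they are alive at 8 hours, so later death cannot affect that harvest, although the 24-hour stain alone would not establish their earlier viability.

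Your expectation holds. Relative to vehicle, sequencing should show a large increase in Hmox1, probably among the strongest changes, and a modest decrease in Olig2. The Olig2 change may be less statistically secure because it is small, so analyse the samples paired by preparation.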